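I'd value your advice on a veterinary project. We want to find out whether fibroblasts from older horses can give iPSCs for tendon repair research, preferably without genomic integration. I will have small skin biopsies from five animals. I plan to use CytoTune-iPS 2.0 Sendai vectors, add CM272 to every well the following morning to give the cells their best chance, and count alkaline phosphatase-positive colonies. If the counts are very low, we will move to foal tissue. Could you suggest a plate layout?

A quick reading of empty plates would blame the horses' age when the drug and vector could be responsible. In human fibroblasts, CM272 added after CytoTune-iPS 2.0 transduction leaves no colonies, although it roughly triples yield with inducible lentivirus and helps with episomal plasmids. The failure is known in human cells, so its reach into horse cells is uncertain, but treating every well would leave you unable to recognize it. More treated wells would be no protection against a complete loss.

Here is the plan I would follow.

1. Run the main derivation from all five horses with Sendai and no CM272. This is the most important change, and these are the counts to use when judging your older animals.
2. Freeze some untransduced fibroblasts from each biopsy so that you can change vectors later.
3. If you still hope to use the drug with Sendai, divide one small batch of cells in two. Use the same vector in both halves. Give one CM272 at your intended dose and timing, and give the other vehicle.
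4. Count alkaline phosphatase-positive colonies around day 30. Colonies with vehicle but few or none with CM272 mean that the combination fails in your cells. If both halves are empty, the comparison says nothing about the drug, and the basic protocol needs attention.
5. To pursue the drug's benefit without integration, change to episomal plasmids and add CM272 after transfection. Start from the human lentiviral condition of 200 nM for 48 hours and adjust it, keeping a vehicle comparison alongside.
6. If integration becomes acceptable, doxycycline-inducible lentivirus is another route. There, the transduced cells receive that treatment during the 48 hours before induction.

Give the older horses' cells a drug-free Sendai run first, and make the decision about foal tissue from those plates.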